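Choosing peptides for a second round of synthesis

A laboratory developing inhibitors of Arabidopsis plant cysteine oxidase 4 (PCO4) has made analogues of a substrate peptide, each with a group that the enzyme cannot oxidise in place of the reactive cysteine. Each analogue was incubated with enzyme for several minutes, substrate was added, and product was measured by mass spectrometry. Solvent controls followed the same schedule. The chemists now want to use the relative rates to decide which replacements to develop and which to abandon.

Measure the series again with analogue and substrate reaching the enzyme together, and base the synthesis on those rates. A few minutes alone with an unreactive mimic can leave PCO4 several times faster than its control, so the existing ranking could discard a useful inhibitor as an activator. The proposed cause, still unproven, is an active conformation that outlasts binding. A solvent control never meets the mimic and cannot correct for it.

Prepare one double-strength mix of enzyme, Fe(II) and ascorbate, and another of substrate, analogue and TCEP. In separate wells, move the analogue to the enzyme mix. Give both arrangements vehicle and unrelated-peptide controls. Hold for six minutes at 25 °C, combine equal volumes, and quench samples in formic acid over five minutes. Fit each condition's own linear range and calculate R = analogue rate / matching vehicle rate.

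Advance analogues whose R on simultaneous addition falls below one by more than control scatter, once a dose-response in that order confirms them. Do not label those near one as nonbinders, because some enhancement can remain.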